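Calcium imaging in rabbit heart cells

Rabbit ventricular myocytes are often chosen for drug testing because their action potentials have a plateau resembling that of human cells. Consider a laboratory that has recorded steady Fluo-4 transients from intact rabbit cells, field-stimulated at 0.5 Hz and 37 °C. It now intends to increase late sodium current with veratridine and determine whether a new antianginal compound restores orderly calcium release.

Success depends chiefly on finding a challenge that the cells can survive. Micromolar concentrations suit voltage clamp, where potential and internal sodium are controlled. In a beating cell, modifying even a few channels can lengthen depolarization and progressively raise sodium, shifting sodium/calcium exchange toward calcium retention. Half-maximal channel modification may thus overstate the requirement by two orders of magnitude or more, and the resulting hypercontracture is permanent.

A sensible pilot concentration is 20 nmol/L, which can provoke extra transients within minutes in mouse cells at 1 Hz. That guidance is sparsely supported, and a different species, rate or temperature requires fresh titration. Image continuously at 20 Hz or faster and tally peaks falling between stimuli. Use small increments when none appear, and dilute when cells approach hypercontracture. Adopt a concentration that maintains events in viable cells for the entire experiment.

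After baseline, apply veratridine, add the compound, and then withdraw the compound. Let each stage exceed two minutes and compare event counts from its final 50 seconds. A fall that reverses on withdrawal supports rescue, although it does not identify the mechanism.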